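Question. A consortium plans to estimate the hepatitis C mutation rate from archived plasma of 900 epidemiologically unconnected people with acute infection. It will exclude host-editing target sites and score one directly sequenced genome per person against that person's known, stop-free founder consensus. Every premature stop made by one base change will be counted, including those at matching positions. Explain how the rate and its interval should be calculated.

Model answer. An interval for a count assumes independent events, and matching observations may instead be descendants of one event. This can happen with viral stops, which sometimes persist, probably because intact genomes in the cell make up the missing proteins. When tens of genomes come from one host, identical stops outside editing hotspots are therefore counted once, to avoid inflating the rate.

Such double counting requires at least two scored genomes that could have inherited the same stop. Here each comes from a different person, whose infection began without it. Any matching stops arose separately, and the proposed count stands.

Let N be all the stops observed, and T the possible stop-creating substitutions at retained sites, summed over the 900 genomes. Assuming equally likely substitutions, calculate μ = 3N/T, and multiply the exact Poisson limits for N by 3/T to obtain the interval.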